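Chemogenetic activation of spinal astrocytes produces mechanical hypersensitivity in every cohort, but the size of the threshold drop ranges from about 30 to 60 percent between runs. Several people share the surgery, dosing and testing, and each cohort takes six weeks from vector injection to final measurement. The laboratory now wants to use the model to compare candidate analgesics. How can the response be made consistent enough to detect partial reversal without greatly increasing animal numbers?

I would standardize the CNO challenge and compare analgesics within each rat, so that cohort differences largely cancel. One six-week preparation can then support several comparisons.

Differences between testers and in vector delivery are the likeliest sources of variation, followed by CNO preparation and timing. Sort your existing data by tester, surgeon and vector lot, then have two people score the same animals. Disagreement calls for retraining, while responses that track expression point to surgery. Keep one surgeon and one blinded tester per cohort, with a single vector lot and CNO batch.

Touch and movement just after CNO appear to help establish the hypersensitivity, so dose awake, handle every rat alike and allow free movement for the first 15 minutes. Record that activity to see whether it tracks the response, and give any sedating candidate after this period.

Once expression has plateaued, run a small dose-response and time-course pilot. Try 0.3, 1 and 3 mg/kg i.p., and choose a reliable but submaximal dose, since saturation can hide partial reversal. Screen each animal against a preset criterion, such as a 30 percent drop, but don't reuse that session as its control, because regression to the mean can mimic analgesia.

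Give vehicle, candidates and a reference such as gabapentin in Latin square order, about a week apart, confirming baseline recovery and checking for sedation. Analyze log thresholds with baseline, session and cohort in a mixed model, and calculate numbers from the within-animal variance.

If repeated CNO responses drift or drugs carry over, use parallel groups balanced by screening response, with vehicle in every cohort.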